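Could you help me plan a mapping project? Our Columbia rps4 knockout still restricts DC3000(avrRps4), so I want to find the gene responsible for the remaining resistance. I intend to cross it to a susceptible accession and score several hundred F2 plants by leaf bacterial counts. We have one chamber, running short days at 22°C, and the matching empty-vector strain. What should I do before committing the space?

First find out whether the resistance you want to map survives two degrees of warming. Columbia rps4 plants can match wild type at 22°C and be fully susceptible at 24°C. The Columbia-specific gene SNC1 supplies part of that cool-temperature protection. Small differences between shelves could therefore scramble your F2 scores.

1. Run Col-0 and the knockout at 22°C, then grow and infect a fresh batch at 24°C. This matters most. The window rests on one laboratory's work and findings elsewhere are mixed, so verify it yourself. Avoid 28°C, where wild type also loses resistance.

2. Log temperature at leaf height. Keep both runs at eight-hour days, 70% humidity and the same light level within 90–140 µmol photons/m²/s.

3. Infiltrate four-week-old plants of each genotype with each strain at 5×10⁴ CFU/mL. Count on days 0, 2 and 4.

4. For each genotype and day, subtract the mean log10 avrRps4 count from the mean log10 empty-vector count to get protection. Col-0's protection minus the knockout's estimates what RPS4 alone provides at that temperature.

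5. Read the controls. Strong, equal protection calls for a slightly warmer retest. An unprotected Col-0 suggests too much heat or a failed infection assay. Poor empty-vector growth in a mutant points to raised basal defense. Repeat any genotype difference independently.

6. Try candidates before mapping. Compare Col-0, rps4, an snc1 loss-of-function mutant and the double mutant at both temperatures. Expect removal of SNC1 to take away only part of the knockout's resistance at 22°C, and do not take that as proof that SNC1 recognizes AvrRps4. The paralog RPS4B deserves the same comparison, since its role in this temperature effect is unsettled.

If unexplained protection remains, map it at a tightly controlled temperature. Some backups persist with warming, so check both parents there, and state accession and temperature with every result.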